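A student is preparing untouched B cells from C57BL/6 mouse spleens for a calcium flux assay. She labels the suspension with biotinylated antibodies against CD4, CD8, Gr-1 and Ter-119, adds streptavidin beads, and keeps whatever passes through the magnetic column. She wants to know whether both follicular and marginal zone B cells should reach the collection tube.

A column retains cells that bind enough antibody. If a fraction f of a subset is captured and handling preserves a fraction h of the rest, recovery is h × (1 − f).

In rats, most marginal zone B cells carry CD4, so anti-CD4 could push their f to half or more. These spleens are from mice, whose marginal zone and follicular B cells both lack CD4. Anti-CD4 therefore adds nothing to f, and both recoveries should be near h. She can run the cocktail as planned and check yield and purity as usual.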